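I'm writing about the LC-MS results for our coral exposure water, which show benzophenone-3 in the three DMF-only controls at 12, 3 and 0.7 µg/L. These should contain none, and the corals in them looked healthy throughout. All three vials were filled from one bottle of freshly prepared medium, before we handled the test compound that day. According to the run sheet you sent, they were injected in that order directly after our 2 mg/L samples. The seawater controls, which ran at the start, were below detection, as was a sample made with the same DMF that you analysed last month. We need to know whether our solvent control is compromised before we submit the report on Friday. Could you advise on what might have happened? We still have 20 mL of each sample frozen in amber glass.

This looks like carryover in our LC-MS, and your solvent control is very probably fine. Three vials from one bottle should agree, but these fall about fourfold with each injection after the 2 mg/L samples, as expected when residue washes out of the injector or column. Your filling order and last month's clean DMF result also argue against contamination.

To confirm this before Friday:

1. Please send about 5 mL of each control in amber glass, keeping the rest frozen. Thaw and mix fully first, away from any stocks, and avoid sunscreen or cosmetics containing benzophenone-3.
2. We will clean the system, demonstrate clean blanks and run your controls in fresh vials before anything concentrated.
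3. We will then inject a 2 mg/L sample followed by three blanks, which should reproduce the falling pattern.

If the controls are below detection, report the new values with a note explaining the reanalysis. If all three show a similar measurable level, we should test your DMF and seawater separately. Please also send any low treatments that ran after high ones, as these could be overestimated.

Should the rerun miss your deadline, describe the values as suspected analytical carryover, with confirmation pending.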